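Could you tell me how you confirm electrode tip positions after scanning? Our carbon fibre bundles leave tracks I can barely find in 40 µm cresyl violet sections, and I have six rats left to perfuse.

I'd make a small electrolytic marking lesion before perfusing. After the last scan, under deep anaesthesia and outside the magnet, pass DC through the electrode against a separate return. Around 20 µA for 10 to 15 s is a reasonable starting point, but lesion size depends on the exposed fibre area, so process one rat before committing the other five. Prussian blue won't help, since carbon deposits no iron.

Perfuse with the electrode in place and postfix the head overnight in 4% paraformaldehyde before withdrawing it along its axis, because fixed tissue holds the track open better. Sink the brain in 30% sucrose, cut parallel to the trajectory, and keep every section through the target in order. Your 40 µm thickness is fine. Photograph the wet sections before staining, as traces of blood and black fibre fragments are often easier to spot then. In cresyl violet, look for a small hole or pale patch, and follow it through neighbouring sections before matching it to the atlas.

Also take a high resolution T2 scan with thin slices along the electrode before lesioning. It tells you where to start collecting sections and gives you an independent position estimate if the histology fails.

If the first lesion is too faint, double the duration. For implants that have been in for a week or more, GFAP or Iba1 staining outlines the track without a lesion, and may rescue spare sections from your earlier rats. If any of the six are still to be implanted for acute experiments, coat the bundle with DiI and check fluorescence before Nissl staining, because the alcohols and xylene strip the dye.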